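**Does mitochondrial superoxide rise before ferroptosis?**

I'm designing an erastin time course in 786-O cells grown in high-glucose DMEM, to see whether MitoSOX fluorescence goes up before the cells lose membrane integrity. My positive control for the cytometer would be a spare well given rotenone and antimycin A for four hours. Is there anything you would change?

**Best answer**

Put that control well in glucose-free DMEM. With glucose around, some renal carcinoma lines show hardly any MitoSOX increase after 4–6 hours of those inhibitors, so good dye looks faulty. Without it the response is large, though starvation alone does little.

Experience varies from lab to lab, so first try vehicle and inhibitors in both media. Gate out dead cells with a far-red stain (propidium iodide overlaps MitoSOX), and compare medians within each medium. Return to your regular DMEM for the control only if it shows a clear shift too.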